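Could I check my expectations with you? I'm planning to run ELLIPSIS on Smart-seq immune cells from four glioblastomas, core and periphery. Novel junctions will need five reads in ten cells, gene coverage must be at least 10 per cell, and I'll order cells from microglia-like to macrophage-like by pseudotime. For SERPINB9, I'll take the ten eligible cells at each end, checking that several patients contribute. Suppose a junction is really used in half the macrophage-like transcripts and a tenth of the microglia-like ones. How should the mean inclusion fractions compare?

You should get means near 0.5 in the macrophage-like cells and 0.1 in the microglia-like cells, a difference of about 0.4.

I do wonder whether lower SERPINB9 coverage at one end could hide the rarer form and manufacture a difference. But every eligible cell has coverage of at least 10, and inclusion is a fraction. With ten informative reads and true usage of 0.1, roughly a third of cells would show no junction reads, yet others would overshoot, leaving the average near 0.1. Lower depth mostly adds scatter.

Ten cells give you on the order of 100 informative reads or more per group, so read sampling contributes a standard error of roughly 0.03 to 0.05 at that minimum. Bursty transcription and limited molecule capture will widen that, but a 0.4 gap should remain visible. If the junction is novel, usage in half the macrophage-like transcripts should also get it through your discovery filter. With several patients contributing, I'd expect clearly higher inclusion at the macrophage-like end.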